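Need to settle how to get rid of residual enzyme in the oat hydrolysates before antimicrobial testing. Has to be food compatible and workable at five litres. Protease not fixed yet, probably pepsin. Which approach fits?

If you settle on pepsin, I'd stop it by pH, which is food compatible and easy at five litres. Gradually stir in food grade 1 M sodium hydroxide until the pH is stable at 8.0 and hold for 30 minutes, which inactivates it irreversibly. Adjust to pH 7, save some whole digest for testing, then centrifuge at about 10,000 g for 20 minutes and keep the supernatant. This won't pasteurise the batch, so keep it cold or freeze-dry it.

Heat suits most proteases, but it can weaken the antibacterial activity of lactoferrin digests. Oats may differ, so compare both stops on a split digest at matched pH and salt. If heat does no harm, hold at 85 °C for 15 minutes, cool promptly and neutralise. Use a stirred, jacketed vessel or one litre portions in a water bath, and time the hold from when the liquid reaches temperature. For Alcalase or papain, use 90 to 95 °C for 15 to 20 minutes. Raising the pH to 8 won't stop these, trypsin or chymotrypsin.

If the enzyme must be physically removed, pass the clarified digest through a 10 kDa crossflow membrane and collect the permeate. Oat starch and beta-glucan can foul it, and active peptides may be retained, so test both fractions.

Try 100 mL first and confirm inactivation with a protease assay, using haemoglobin at pH 2 for pepsin. Take an enzyme blank without oats through the whole process and match its pH and salt to the digest, since either can change your antimicrobial result.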